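When you use GAD65-EGFP mice to record, count or sort interneurons in the basolateral amygdala, it is natural to treat every green cell as GABAergic. In the lateral and basal nuclei, however, many green cells are principal neurons. In slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, expect about a third to stain for the principal neuron marker CaMKII, and about a quarter of those you patch to be principal neurons. Firing and morphology identify green principal neurons independently of the stain. Why they express EGFP is unknown.

Staining only for interneuron markers leaves these cells looking like unclassified interneurons. NPY cells, large CCK cells and VIP or calretinin cells together make up only about a third of green cells. Among green cells, somatostatin is rare, parvalbumin is absent, and some stain for neither these markers nor CaMKII.

Check your own animals by co-staining spare sections from about three mice for CaMKII (Abcam ab52476 at 1:250 works) and GABA or GAD67. Score about 100 green cells per mouse, making sure that neighboring principal neurons stain well. Take p as the fraction of green cells that have CaMKII and lack the GABAergic marker.

When patching, classify each cell by firing pattern, fill it with 0.2% biocytin, and confirm by morphology wherever the fill is recovered. Firing pattern separates principal neurons from CCK basket cells, neurogliaform cells and interneuron-selective interneurons, and it agrees with morphology, so a failed fill need not cost you the cell. Don't rely on soma size, because CCK basket cells are also large. Report principal and unidentified cells separately from interneurons.

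If your check finds many principal neurons, the first thing to try is collecting at least N/(1 − p) green cells for N interneurons, which is 1.5N when p is a third. If you sort green cells for sequencing, don't dismiss excitatory cells as sorting carryover, although their share after dissociation isn't established.

These proportions aren't established for uncrossed or uninjected mice, perfusion-fixed tissue, pups or aged animals, so don't assume either the same share or a clean label there. Fluorescence remains a reasonable guide where a GAD reporter line has been shown to be selective in the region you study, but selectivity in cortex or hippocampus doesn't establish it elsewhere. In the basolateral amygdala of this line, use EGFP to find candidates, and count a cell as an interneuron only after identifying it independently of fluorescence.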